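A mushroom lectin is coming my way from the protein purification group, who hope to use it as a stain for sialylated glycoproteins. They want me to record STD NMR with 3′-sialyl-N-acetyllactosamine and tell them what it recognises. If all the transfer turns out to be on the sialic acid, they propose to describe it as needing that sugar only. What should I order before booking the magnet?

I'll need 2-O-methyl-α-Neu5Ac and the 6′ isomer as well as the parent, because quiet residues aren't necessarily spare ones. That is known for New Jersey polyomavirus VP1, where sialic acid gives all the STD signals, its glycoside isn't detectably bound at 2 mM, and galactose contributes roughly a third of the interface. Whether a fungal lectin behaves that way is unproven, so I'll borrow the VP1 conditions as a start and check.

That means 27 µM lectin and 2 s saturation, first confirming that the parent gives signals. Then I'll run the glycoside at 2 mM and, separately, both isomers together at 1 mM each, following their Neu5Ac equatorial H3 peaks. Should the glycoside give nothing, parent goes into that tube as my positive control. Should one isomer give nothing, I'll repeat it without its competitor. Any blank gets recorded as undetected at that concentration.

Having no structure, I'll approve "sialic acid suffices" only if the glycoside binds unaided. Otherwise the description I send back will include galactose and the α2,3 linkage.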